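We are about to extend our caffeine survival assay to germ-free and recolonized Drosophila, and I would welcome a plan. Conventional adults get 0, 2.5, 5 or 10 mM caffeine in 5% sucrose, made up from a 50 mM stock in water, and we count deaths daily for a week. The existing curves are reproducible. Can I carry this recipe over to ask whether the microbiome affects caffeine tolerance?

Most people would keep the recipe and run the three groups side by side, and here that is right.

Carrying a recipe over becomes risky when the compound is delivered in DMSO. At 2.5%, that solvent can kill germ-free adults while conventional flies cope, so one would start near 0.25% and check the vehicle in every microbial condition. Your stock is made in water. There is no organic solvent to reduce, and your zero dose already serves as both the vehicle and the solvent-free control.

1. Prepare the 50 mM stock as usual, make sure it has fully dissolved, and filter-sterilize it.

2. For each 10 mL of feeding solution, combine 5 mL of sterile 10% sucrose with 0, 0.5, 1 or 2 mL of stock. Make up the volume with sterile water.

3. Collect adults of matching age from all three groups. Confirm that the germ-free flies are sterile and that the recolonized flies carry their bacteria.

4. Set up several vials per dose and group, with equal numbers of flies. House and score the sexes separately, because their lethal doses may differ.

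5. Include the zero dose in every group, as microbial status may affect how long flies last on sucrose alone. Run conventional flies at the same time, using the same batches of solution.

6. Count deaths daily for seven days, renew the food on a common schedule, and check microbial status again at the end.

7. Estimate caffeine's effect relative to each group's own zero dose, allowing for flies sharing a vial. Then compare those effects across groups.

A difference would indicate that microbial status affects caffeine tolerance in this assay, although showing that bacteria break the caffeine down would take further measurements. You can go ahead with your current doses.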